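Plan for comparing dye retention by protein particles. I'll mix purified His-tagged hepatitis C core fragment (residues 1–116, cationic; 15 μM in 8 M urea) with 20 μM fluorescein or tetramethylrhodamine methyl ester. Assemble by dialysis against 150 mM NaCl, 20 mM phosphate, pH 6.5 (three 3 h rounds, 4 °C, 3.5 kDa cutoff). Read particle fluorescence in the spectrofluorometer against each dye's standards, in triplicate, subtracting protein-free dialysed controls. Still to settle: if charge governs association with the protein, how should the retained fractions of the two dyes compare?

Expected result: fluorescein should have the higher retained fraction, with tetramethylrhodamine methyl ester close to its protein-free control.

Reasons: the core fragment is rich in arginine and lysine and is strongly positive at pH 6.5. Fluorescein, with a pKa near 6.4, is a mixture of monoanion and dianion and should be attracted, whereas the rhodamine ester is cationic and should be repelled. Both dyes are far below the 3.5 kDa cutoff, so unbound dye will largely leave over three rounds. Screening by 150 mM NaCl weakens the attraction, so even fluorescein retention may be modest.

Fluorescein could be held on the outside of the particles as well as inside. That would matter for a claim of encapsulation, but this comparison concerns association, and electrostatic surface binding is part of that association. The predicted order is the same wherever the dye sits.

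Calculation: convert control-subtracted fluorescence to concentration using each dye's standards in the pH 6.5 buffer, multiply by recovered volume and divide by the amount added. Report the triplicates as the fraction retained with protein.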